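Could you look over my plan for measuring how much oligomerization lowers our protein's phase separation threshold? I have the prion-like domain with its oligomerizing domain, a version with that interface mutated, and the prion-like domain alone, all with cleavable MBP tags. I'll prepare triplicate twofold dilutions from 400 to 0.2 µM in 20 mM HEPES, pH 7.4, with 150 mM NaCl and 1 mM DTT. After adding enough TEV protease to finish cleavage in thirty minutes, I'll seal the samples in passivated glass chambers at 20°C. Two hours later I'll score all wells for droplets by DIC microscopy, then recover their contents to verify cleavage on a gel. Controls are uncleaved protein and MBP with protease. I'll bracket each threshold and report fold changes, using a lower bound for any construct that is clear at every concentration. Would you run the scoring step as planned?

Your controls deal with the simplest false positives, since uncleaved protein will reveal condensation before tag removal, and MBP with protease will reveal particles from those components. The gel will catch a construct that stays clear because it was poorly cut. Sealing limits evaporation, passivation limits loss to the glass, and twofold steps are adequate if the shift is large. DIC can miss sparse, tiny droplets, especially at your lowest concentrations, but those become easier to see as they grow and settle.

What does a clear well mean at two hours, though? It may be below the saturation concentration, or it may be supersaturated and still waiting for droplets to nucleate and become visible. Every construct gets about ninety minutes after cleavage finishes, but they need not make equal progress in that time. Oligomerization holds several prion-like domains together, which can lower the barrier to nucleation. The interface mutant and the isolated domain must assemble from separate molecules, and near their thresholds they could take many hours.

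That delay would push your result in the direction you expect. Suppose the intact protein has a threshold of 3 µM and the mutant one of 25 µM, but the mutant produces visible droplets within two hours only at 200 µM. You would report nearly seventyfold for an eightfold effect. If it stayed clear throughout, even your lower bound could be false. Triplicates could agree closely on the same delay, and emptying the chambers for the gel would remove your chance to discover it.

I can't tell whether your constructs are this slow, as many such domains condense within minutes, but finding out costs little. I would change the scoring step by checking cleavage in parallel aliquots and leaving the chambers sealed. Score them at two hours, again at about eight and twenty-four, and longer if the boundaries are still moving, recording fibrils or irregular aggregates separately from droplets. Calculate fold changes only from brackets that have stopped shifting.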